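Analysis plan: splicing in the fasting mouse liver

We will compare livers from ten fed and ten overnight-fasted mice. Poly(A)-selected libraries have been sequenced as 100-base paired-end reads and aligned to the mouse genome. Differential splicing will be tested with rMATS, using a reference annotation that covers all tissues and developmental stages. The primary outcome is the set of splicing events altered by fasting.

Significance alone will not qualify an event. Because rMATS derives events from annotation, isoforms absent from liver can substantially enlarge the significant list, adding real events alongside nonexistent structures that may pass stringent P cutoffs. We will therefore verify both paths separately, pooling fed and fasted samples. Each path must fit a transcript independently demonstrated in liver or have split reads at every defining junction, with both cassette inclusion junctions counted individually. As this screen is unvalidated, we will report the fraction of significant calls failing it and confirm principal findings by RT-PCR.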